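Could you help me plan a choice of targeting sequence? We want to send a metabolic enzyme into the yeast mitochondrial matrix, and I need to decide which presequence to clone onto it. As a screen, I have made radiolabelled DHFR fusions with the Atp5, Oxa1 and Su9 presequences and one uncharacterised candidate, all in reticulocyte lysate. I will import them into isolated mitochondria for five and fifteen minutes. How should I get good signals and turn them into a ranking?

Base the ranking on precursors added directly from their untreated lysates. You might be inclined to precipitate all four with ammonium sulfate and dissolve them in 8 M urea, to boost import and put them on an equal footing. That treatment does not affect them equally. It tends to help the weak Atp5 presequence and hinder Oxa1 and Su9, enough that a strong candidate can look no better than a weak one. The probable cause is loss of cytosolic targeting factors that strong presequences recruit, although this is better supported for Oxa1.

Here is the plan I would follow.

1. Keep each translation undiluted until use, since a precursor that aggregates in buffer will be ranked unfairly low.
2. Use one batch of mitochondria with intact Tom70. Warm 50 µg per sample for ten minutes at 30°C in import buffer plus 2 mM ATP and 2 mM NADH.
3. Start each reaction with 1% lysate by volume, mixing instantly.
4. At each time point, dilute tenfold into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.
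5. Incubate with 100 µg/ml proteinase K for 30 minutes on ice, quench it and run the mitochondrial pellets beside input standards. Give every construct a control without membrane potential to expose protease-resistant DHFR outside the organelle.
6. Divide protected mature signal by total input signal, then multiply by the number of methionines in the precursor divided by the number remaining after cleavage. Rank the constructs from replicate imports at a time before the signals level off.

Test the unfamiliar candidate both untreated and denatured, as length alone will not tell you its strength. Absolute protected signal will show which preparation loads better, but keep denatured samples out of the ranking. Finally, these effects are known for only a few DHFR fusions, so confirm your best two presequences on the actual enzyme in living yeast.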